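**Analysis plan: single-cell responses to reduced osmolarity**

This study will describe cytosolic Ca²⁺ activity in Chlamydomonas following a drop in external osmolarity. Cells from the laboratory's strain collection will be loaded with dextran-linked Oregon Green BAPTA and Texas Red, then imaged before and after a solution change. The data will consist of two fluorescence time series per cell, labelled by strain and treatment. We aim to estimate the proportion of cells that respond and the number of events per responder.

**Primary population.** Estimates will come from walled wild-type cells switched rapidly into deionized water with 50 µM CaCl₂. Weaker shocks, such as twofold dilution, are unlikely to elicit spikes. Wall-deficient strains will be reported separately, each with a concurrent walled control. Although they might be presumed more sensitive, they can be unresponsive to this stimulus, so pooling could depress the estimate. The controls will check this difference, which is sparsely documented and unexplained.

**Event detection.** The green/red ratio R, sampled at 3-5 frames per second, will receive Savitzky-Golay smoothing (window 5, order 2). Asymmetric least squares will supply the baseline R₀. An event requires R/R₀ > 1.03 in at least two consecutive frames. Typical amplitudes are near 6%, so a 10% criterion would reject most real events. Unstimulated recordings will provide the false-positive rate.

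**Negative results.** Silent wall-deficient cells will receive 120 mM NaCl to test the indicator, since they can be more salt-responsive than walled cells. Where none of n cells responds, we will report an approximate 95% upper bound of 3/n.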